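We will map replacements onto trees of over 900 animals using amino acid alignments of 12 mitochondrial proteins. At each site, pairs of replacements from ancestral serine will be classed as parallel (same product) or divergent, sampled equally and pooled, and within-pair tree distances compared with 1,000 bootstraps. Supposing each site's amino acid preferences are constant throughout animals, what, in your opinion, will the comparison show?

The simple expectation is that constant preferences make the product of a replacement independent of its position on the tree, so parallel and divergent pairs should be equally far apart. Matching by site and ancestral residue is meant to cancel everything else. That requires serine to be the same starting state in every lineage.

Serine, however, is encoded by two separate codon families, TCN and AGY, with the latter extended to AGA and often AGG in many invertebrate mitochondria. One nucleotide change from TCN can give alanine, proline, phenylalanine or leucine, whereas one from AGY can give glycine, asparagine or isoleucine. Only a few products, such as threonine and cysteine, are shared. Switching families takes two changes, usually through another amino acid, so a clade tends to retain its family for long periods.

Consequently, nearby serines usually share a codon family and draw on the same products, while distant serines more often differ and are pushed towards different ones. A site might repeatedly yield alanine in a TCN clade and glycine in an AGY clade under identical selection. Equal sampling does not cancel this, because codon family is associated with both distance and pair class, and bootstrapping simply reproduces the bias. Sites using one family throughout escape this effect, but across 900 animals, many of the variable sites that supply pairs are likely to use both. Their contributions all point the same way. Clade differences in genetic code and mutation bias add to them.

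Parallel pairs will therefore probably be closer together than divergent pairs even with constant preferences, by an amount that depends on how many sites mix the families. This would not demonstrate changing selection. The remedy is to reconstruct ancestral codons, pair replacements only within one serine family and genetic code, and compare the remaining difference with constant-preference codon simulations that include lineage-specific mutation biases.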